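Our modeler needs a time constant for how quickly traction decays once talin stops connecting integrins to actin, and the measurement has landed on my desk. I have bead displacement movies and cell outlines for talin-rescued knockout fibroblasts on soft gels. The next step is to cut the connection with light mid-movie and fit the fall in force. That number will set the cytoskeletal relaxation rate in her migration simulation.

Her constant means little unless disconnection is prompt. With PhoCl or PhoCl2c, I could end up fitting slow release or violet-light damage, since tension does not ensure quick separation. I will instead join talin's halves, split after residue 447, through AsLOV2-Zdk2, which bears talin-scale loads for minutes in darkness. Repeated 458 nm pulses near 3 mW/cm² open it, and slow-rebinding V416L limits reconnection. Before fitting, I will check that the labeled halves separate, that a light-insensitive control keeps pulling, and that closer pulses no longer speed the decay.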